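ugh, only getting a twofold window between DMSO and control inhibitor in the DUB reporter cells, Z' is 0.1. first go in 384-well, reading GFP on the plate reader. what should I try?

My first suspect is plate reader background, since medium fluorescence can swamp GFP from a monolayer. Replace the medium with PBS containing calcium and magnesium, or FluoroBrite, and read from the bottom in black, clear-bottom plates. Use about 485/520 nm, optimize the focal height and set the gain on your brightest control.

To find the problem, run one plate with 16 to 24 wells each of DMSO, inhibitor, parental cells and medium alone, and check matching samples by flow or imaging. If parental wells are nearly as bright as your low control, or flow gives a much bigger window, it's detection.

Next is well variation, because twofold can give a Z' of 0.5 with CVs around 5%. Try 5,000 to 10,000 cells in 40 µL, rest the plate for 30 minutes at room temperature before incubating, and fill the outer wells with PBS. Check that the medium exchange isn't stripping cells. Edge patterns suggest evaporation, while stripes suggest dispensing.

If flow also shows only twofold, titrate the inhibitor at 6, 16 and 24 hours, keeping DMSO matched and below 0.5%, since GFP needs time to turn over. A mixed population calls for sorting or picking a responsive clone. If your DUB is recruited by a GFP nanobody, tight binding can stabilize the reporter without catalysis. Test a catalytically dead fusion, and if it stays bright, weaken the nanobody (R35Q in vhhGFP4).

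If Z' stays below about 0.4, move to imaging with a nuclear stain or to 96-well flow.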